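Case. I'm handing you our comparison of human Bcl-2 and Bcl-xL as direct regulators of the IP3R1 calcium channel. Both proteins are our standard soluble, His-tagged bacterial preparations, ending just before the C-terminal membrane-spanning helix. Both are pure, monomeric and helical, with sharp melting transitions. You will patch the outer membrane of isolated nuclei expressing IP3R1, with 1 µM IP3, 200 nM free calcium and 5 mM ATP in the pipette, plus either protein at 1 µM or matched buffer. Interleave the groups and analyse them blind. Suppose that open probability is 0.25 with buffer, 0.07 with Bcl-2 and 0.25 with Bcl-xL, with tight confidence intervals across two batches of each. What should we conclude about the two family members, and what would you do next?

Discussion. Taken at face value, the numbers say that Bcl-2 inhibits IP3R1 and Bcl-xL does not. The inhibition looks sound. Blinding, interleaving and repeated batches argue against drift or a bad preparation, and the similarly produced Bcl-xL makes a generic tag or protein effect unlikely.

The unchanged value has more possible sources. Misfolding fits poorly with a monomeric, helical protein that melts sharply. An insensitive assay also fits poorly, since an open probability of 0.25 leaves room in both directions and Bcl-2 moves it. Access is not the obstacle, because the pipette solution bathes the cytoplasmic face. Activation and inhibition could cancel at this dose, although exact cancellation would be a coincidence.

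None of the quality checks, however, addresses the missing helix. Both native proteins are known to be tail-anchored. An anchor concentrates and orients a protein beside a membrane channel, potentially far above the equivalent of 1 µM in solution, and the helix may itself contact the channel. If Bcl-xL needs its tail while the soluble part of Bcl-2 binds well enough alone, two genuine inhibitors would give precisely these results. Cutting both at the same place does not ensure that both lose the same amount of function, so activity of truncated Bcl-2 cannot validate truncated Bcl-xL. More batches would reproduce the ambiguity, and more soluble protein could not replace a missing membrane contact.

It is therefore safe to conclude that soluble Bcl-2 inhibits under these conditions and soluble Bcl-xL has no detectable effect. Whether the intact family members differ remains open, with tail dependence a serious possibility but unproven.

The next experiment should compare purified full-length Bcl-xL and Bcl-2 with their truncated forms in the same patch assay. Because tailed proteins aggregate readily, their incorporation into nuclear membranes should be confirmed, and any detergent or lipid carrier matched across groups. Regulation by full-length Bcl-xL would trace the original null to the construct, whereas inserted but inactive Bcl-xL beside active Bcl-2 would support a real difference at these ligand concentrations.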